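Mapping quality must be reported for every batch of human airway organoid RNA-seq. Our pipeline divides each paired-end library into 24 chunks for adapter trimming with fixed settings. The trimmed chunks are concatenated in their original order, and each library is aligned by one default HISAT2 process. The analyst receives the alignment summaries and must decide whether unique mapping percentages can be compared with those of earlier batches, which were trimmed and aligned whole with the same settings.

1. Count the aligner processes per library first. When several HISAT2 processes each align part of a library, they learn splice sites separately and can report multimapped reads as unique. Here the chunks are rejoined before alignment, so one process sees every read and that cause is absent.
2. Compare unique mapping percentages directly with earlier batches. Trimming in chunks with fixed settings leaves the aligner's input unchanged, so no extra alignment or correction is needed.
3. Apply the usual quality thresholds and examine any outlying library, because chunking does not explain its result.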